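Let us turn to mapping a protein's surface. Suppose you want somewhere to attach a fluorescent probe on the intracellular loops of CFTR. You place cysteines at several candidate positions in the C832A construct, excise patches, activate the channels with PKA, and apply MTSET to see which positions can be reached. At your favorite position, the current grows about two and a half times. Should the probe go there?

You cannot tell yet, because C832A does that without your cysteine. Cytoplasmic MTSET doubles or triples its current, phosphorylated or not, so even a rise that outlasts washing proves no labeling at your position. Responsive regulatory sites, by contrast, jump some ten- to twentyfold before PKA. Switching to MTSES won't help, as 50 µM irreversibly silences much of the parent's current.

Treat parent and mutant identically, calculate current after over current before, and demand a significant difference. Findings aren't uniform across labs, so see what your own parent does.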